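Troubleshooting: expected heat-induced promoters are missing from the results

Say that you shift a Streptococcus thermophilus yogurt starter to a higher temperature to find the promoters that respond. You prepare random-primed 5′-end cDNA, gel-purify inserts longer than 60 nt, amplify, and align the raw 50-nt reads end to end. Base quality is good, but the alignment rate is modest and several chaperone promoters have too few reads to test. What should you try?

**Possible cause.** Some inserts may be shorter than the reads. This occurs in gel-purified E. coli libraries and is worth ruling out in your starter. The reads continue into adapter and fail alignment, which can hide an active promoter whose inserts are mostly short.

**Diagnosis.** Plot the 3′ adapter's start positions in raw reads from heated and control samples. If adapter is scarce, look elsewhere for the failure.

**Remedy when adapter is plentiful.** Bank all exact matches, take one base off the 3′ end of the leftovers, and match again, cycling down to a trial limit of 14–16 nt. Run shuffled reads through the same loop and drop any length where they map nearly as often as real ones.

Store counts by 5′ site, strand and matched length. Weight reads with n placements by 1/n, and save unique counts alongside. Label an insert short only when you can see adapter after the match.

Then repeat the heated-versus-control test length by length, and select promoters whose induction is supported by uniquely mapped reads at the retained lengths.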